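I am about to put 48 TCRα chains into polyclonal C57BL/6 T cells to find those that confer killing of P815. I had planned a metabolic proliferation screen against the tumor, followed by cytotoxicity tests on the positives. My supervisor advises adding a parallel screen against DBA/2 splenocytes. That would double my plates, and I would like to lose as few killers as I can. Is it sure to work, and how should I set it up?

Yes, it recovers killers that your original plan would discard. With C57BL/6 T cells and P815, tumor-only screening misses about half of the killing chains, and those chains pass against splenocytes carrying the tumor's H-2d haplotype. It does not guarantee a complete set, because a chain that fails both assays may still kill. Keep the tumor wells too, as splenocytes alone can miss a killer.

1. **Prepare the splenocyte plate.** Treat DBA/2 splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash. Combine 300,000 with 100,000 transduced T cells in round-bottom wells. Prepare C57BL/6 splenocytes the same way for the syngeneic background.
2. **Prepare the tumor plate alongside it.** Treat P815 with 50 µg/mL mitomycin C for 60 minutes at 37°C and wash. Combine 50,000 with 100,000 T cells in flat-bottom wells, and include T cells alone. Run untransduced and vector-only cells on both plates.
3. **Measure proliferation.** Culture in 200 µL for 72 hours, then take your metabolic reading.
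4. **Advance chains that pass either assay.** A pass must significantly exceed the chain's own unstimulated or syngeneic background, as well as the allogeneic responses of untransduced and vector-only cells. This rule matters most, since demanding a pass on both plates would throw away the very chains you added splenocytes to find.
5. **Test killing.** Culture 600,000 T cells with 300,000 untreated, fluorescently labeled P815 cells in 2 mL for 24 hours. Count dead targets with 75 µM propidium iodide. Include both control T cell populations, and run the same test with syngeneic EL4 targets.

For your goal, the extra plates are worth the work. Run both screens, and keep the chains that kill P815 above both controls while sparing EL4.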